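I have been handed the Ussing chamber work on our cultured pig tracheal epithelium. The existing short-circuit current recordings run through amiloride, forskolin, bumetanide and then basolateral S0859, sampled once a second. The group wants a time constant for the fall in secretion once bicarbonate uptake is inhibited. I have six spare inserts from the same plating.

I shouldn't simply fit from addition. In human bronchial cultures, S0859 briefly raises current, probably through calcium-activated chloride channels, and a similar rise here would distort my time constant. I'll first compare S0859 with vehicle in spare inserts under CFTRinh-172.

If a rise appears, I'll fit after it ends, or suppress it with apical CaCCinh-A01, provided that removes it and spares CFTR current. I can subtract the blocked response only if it returns to baseline. Pig cultures can lose current to S0859 even without CFTR, so subtraction could erase real inhibition.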